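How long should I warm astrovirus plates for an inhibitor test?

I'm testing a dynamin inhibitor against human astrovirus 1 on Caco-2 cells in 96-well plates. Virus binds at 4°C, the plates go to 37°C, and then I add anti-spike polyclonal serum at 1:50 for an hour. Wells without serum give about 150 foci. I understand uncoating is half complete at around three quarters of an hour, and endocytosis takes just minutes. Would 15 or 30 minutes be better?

Warm for about two hours if you cannot calibrate first. That is roughly when half of this virus escapes polyclonal serum in Caco-2 cells. Even with a monoclonal that neutralizes all bound virus, expect about an hour. Both exceed the uncoating half-time although uptake happens first, possibly because concentrated antibody hinders entry already under way, an untested idea. Either of your intervals risks nearly empty controls.

Two hours is only a starting estimate, since the evidence covers few reagents and the temperature of the antibody step is uncertain. One vehicle-only run will check it. Hold your serum conditions constant, temperature included, and add serum at 0, 30, 60, 120, 180 and 240 minutes. The zero wells should be almost blank. Divide each count by its no-serum count and interpolate to 0.5, which is about 75 foci for you. Go longer if counts are still rising, or earlier if 30 minutes is already past halfway.

Then test the inhibitor at that time, normalizing each treatment to its own no-serum wells. A delay reduces the ratio.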